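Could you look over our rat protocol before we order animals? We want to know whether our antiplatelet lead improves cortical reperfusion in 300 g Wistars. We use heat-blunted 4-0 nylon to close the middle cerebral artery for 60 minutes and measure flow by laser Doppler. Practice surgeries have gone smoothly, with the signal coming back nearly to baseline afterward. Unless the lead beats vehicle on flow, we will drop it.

A quick negative result could make you discard a working drug. Your rats already regain nearly all their flow when the nylon comes out, leaving almost no improvement to detect.

I would first try a collagen coating, which activates platelets and is designed to leave thrombosis behind. Finish shaping, marking and disinfecting the filaments, then give them repeated dips in 1 mg/ml aggregometry-grade fibrillar collagen and air-dry them. The mouse target is about 5 µg each, measured as added dry batch mass divided by filament number. Even the mouse evidence is slim, so treat that only as a starting load for rats. Store them dry and leave heparin out.

Next, give vehicle alone and compare coated and bare tips of the same width. Accept occlusions below 20% of baseline, withdraw after an hour, and watch for another hour. You want flow to remain well down with coating. If it rebounds, check collagen activity and loading, and if too many rats die, use less. Then power the drug comparison from your pilot's variability.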